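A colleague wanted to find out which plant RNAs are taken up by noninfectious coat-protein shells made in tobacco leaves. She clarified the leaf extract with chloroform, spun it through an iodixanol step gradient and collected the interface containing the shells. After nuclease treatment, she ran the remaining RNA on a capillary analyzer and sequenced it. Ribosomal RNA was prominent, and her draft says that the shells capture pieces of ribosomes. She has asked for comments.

Collect the same interface from leaves that make no shells, and judge every RNA against it before claiming capture. Use equal amounts of empty-vector and producing tissue, ideally in three independent batches. Take the control interface even if it appears bare, and keep extraction, digestion and library preparation identical.

The draft assumes that only a shell could bring RNA through these treatments. Cellular complexes may also reach that interface and protect their RNA. How much they contribute in leaves on iodixanol is uncertain, and this control will measure it.

For each transcript, divide counts per million in the shell fraction by those in the control, and test the difference in edgeR. Eightfold enrichment with adjusted p below 0.01 is a sensible opening threshold. Give actual yields, since the analyzer rescales small peaks, and compare rRNA by RT-qPCR on equal fraction volumes.

If rRNA shows no excess, write that it cannot be distinguished from background, which leaves nonselective capture open. For enriched RNAs, test enclosure by disrupting both fractions and digesting again.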